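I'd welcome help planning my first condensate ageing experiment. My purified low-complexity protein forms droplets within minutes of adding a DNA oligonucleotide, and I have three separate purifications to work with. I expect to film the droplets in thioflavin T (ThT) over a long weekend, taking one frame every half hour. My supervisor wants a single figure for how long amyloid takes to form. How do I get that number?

Take the number from a plate reader, because the film may contain no moment to mark. In the known case, purified TIA-1 with single-stranded DNA, droplets are ThT-positive immediately and keep their shape and apparent brightness as the sample forms amyloid. Your protein may or may not do the same, so compare the film with the plate data before trusting it for timing.

1. Load all three purifications and measure whole-well ThT from the addition of DNA.
2. Include wells with only oligonucleotide and dye in buffer, plus a droplet-forming mutant that makes no fibrils, if you have one.
3. For curves that pull clearly away from those controls and level out, find when each completes half its rise. Two distinct rises need two figures.
4. Have new and aged samples negatively stained for electron microscopy. Should that contradict the fluorescence, get another assay before concluding.
5. Film at constant, non-saturating settings for documentation.

Once new fibrils are confirmed, give your supervisor the half-time and its spread, whether or not anything happens on film.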